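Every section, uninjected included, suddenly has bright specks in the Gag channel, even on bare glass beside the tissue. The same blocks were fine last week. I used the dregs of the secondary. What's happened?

It's almost certainly aggregated secondary from the bottom of the tube. Specks on bare glass can't be Gag, and clumps collect in the dregs. Your blocks should be fine.

Use a fresh aliquot, spin it at top speed in a cold microfuge for 10 minutes, and pipette from the top. Dilute as usual in fresh blocking buffer, keep the sections wet throughout, and give three 10 minute washes in PBS with 0.1% Tween. If the dregs are all you have, spin them and pass the diluted antibody through a low-binding 0.22 µm filter.

To confirm, run no-primary slides with the old and new secondary, if any old is left. Specks with only the old one settle it. If both are speckled, suspect particles in the block, wash buffer or mountant, and filter or replace those. If both are clean but the full stain is speckled, spin the primary too.

You can try soaking the coverslips off the current slides in PBS and washing again, but aggregates tend to stick. They may do for seeing where the infection is, though I'd stain fresh sections for figures or counts. In future, spin the secondary before each use and leave the last few microlitres behind.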